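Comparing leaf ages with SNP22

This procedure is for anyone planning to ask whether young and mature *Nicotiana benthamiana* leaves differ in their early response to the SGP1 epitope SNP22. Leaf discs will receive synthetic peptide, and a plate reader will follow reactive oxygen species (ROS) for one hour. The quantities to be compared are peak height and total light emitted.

The form of SNP22 matters when scoring cell death, because the free peptide causes no obvious death while a fusion to His-tagged maltose-binding protein kills visibly. This procedure measures only ROS, which the free peptide triggers, so the ordinary assay applies.

1. Cut equal-sized discs from young and mature leaves of each plant. Pairing the ages keeps differences between plants out of the comparison.

2. Float the discs on water overnight. This allows the wound response to subside.

3. Replace the water with luminol and peroxidase solution containing SNP22, using one dose and batch throughout. Begin reading at once, since the burst starts within minutes.

4. Include a solvent-matched inactive peptide for both ages on every plate. Background light may differ between tissues.

5. Average the discs from each leaf and treat plants as the replicates. Discs from a single leaf are not independent.

If SNP22 gives a clear signal above background, compare peaks and totals between ages directly. Use the synthetic peptide for the whole experiment.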